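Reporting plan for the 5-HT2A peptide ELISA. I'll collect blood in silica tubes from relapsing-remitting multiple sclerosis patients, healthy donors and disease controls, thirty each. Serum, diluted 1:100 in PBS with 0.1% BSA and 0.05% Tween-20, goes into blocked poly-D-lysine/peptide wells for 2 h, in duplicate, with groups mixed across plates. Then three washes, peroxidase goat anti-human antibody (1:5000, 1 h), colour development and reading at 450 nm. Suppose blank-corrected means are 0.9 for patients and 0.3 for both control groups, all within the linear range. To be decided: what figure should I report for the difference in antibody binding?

Before choosing the figure, I would consider whether something in serum other than antibody could produce the gap. Haemoglobin has peroxidase-like activity, and lipids, complement or residual fibrin can interfere with binding. Here, though, serum is diluted a hundredfold and washed away before an immunoglobulin-specific conjugate is added. An interferent would have to survive those steps and add 0.6 absorbance units in patients alone. With the same collection tubes throughout, groups mixed across plates and disease controls matching healthy donors, that is unlikely. The silica clot activator is largely removed with the clot and is common to all groups.

A second consideration is that some immunoglobulin may bind the poly-D-lysine surface itself. Background shared by the groups cancels in a difference, although it shrinks a ratio. To create the gap, it would have to be much higher in multiple sclerosis than in your other patients, so the disease controls weigh against a general effect of illness. Calling the binding specific to the peptide sequence would still need peptide-free wells or competition, but the measured difference in antibody binding to these wells does not depend on that claim.

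Saturation could also compress the difference, but your readings are all within the linear range, so there is no reason to adjust for it.

Report a difference of 0.6 blank-corrected absorbance units at 450 nm, with patients at 0.9 against 0.3 in each control group, at a serum dilution of 1:100. Give a 95% confidence interval for each comparison, calculated from the thirty donor means per group. You can also describe this as a threefold higher antibody-binding signal in the assay. Keep that wording, because absorbance reflects affinity as well as amount and does not by itself establish a threefold antibody concentration.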